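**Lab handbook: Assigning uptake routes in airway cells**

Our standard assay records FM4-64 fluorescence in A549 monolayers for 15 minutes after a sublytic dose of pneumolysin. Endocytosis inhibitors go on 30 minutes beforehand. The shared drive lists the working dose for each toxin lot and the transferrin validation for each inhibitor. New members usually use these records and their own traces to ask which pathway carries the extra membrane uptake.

Check the combined treatment for damage before accepting any failed inhibition.

1. Count propidium iodide-positive cells as a fraction of all cells during uptake in vehicle, inhibitor, toxin and combination wells, because separately tolerated agents may be harmful together.
2. Repeat with several lower toxin doses, because injury can conceal a block and no universal safe dose is established.
3. Interpret only doses giving measurable stimulation, less than about 5% staining and no drug-added damage, because injured monolayers cannot identify the route.
4. Replace the inhibitor if nothing passes, because its result remains ambiguous.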